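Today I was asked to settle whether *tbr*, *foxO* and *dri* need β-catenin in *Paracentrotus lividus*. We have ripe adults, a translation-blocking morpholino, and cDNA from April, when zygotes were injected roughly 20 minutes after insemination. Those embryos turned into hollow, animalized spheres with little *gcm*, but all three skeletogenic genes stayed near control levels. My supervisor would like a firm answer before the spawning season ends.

Rerunning April's cDNA won't answer this. Fertilization sets off β-catenin translation, and the morpholino does nothing to protein already present. About 20 minutes' worth is sufficient to turn these genes on. The spheres prove little, because they would look much the same with or without that first input.

Above all, I must get the morpholino in before the sperm. I'll compare those embryos with controls and later-blocked siblings, expecting skeletogenic expression to vanish only after egg injection.

Next I'll map the timing. I'll load eggs with morpholino bound to a complementary photocleavable oligonucleotide, then free it with 365 nm light before fertilization or at 20 minutes, 4, 6, 8 or 10 hours.

To trust that series, I need the prefertilization release to mimic plain morpholino and shut off a reporter bearing the target site. I'll also irradiate uninjected embryos and keep some injected ones unexposed. Late gastrulation in a tenth to two-fifths of the unexposed group wouldn't surprise me.

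I'll collect at about 10 and 15 hours, so that I can tell failed activation from failed maintenance. The qPCR panel will cover my three genes plus *alx1*, *foxA* and *gcm*. The last two should drop more than twofold after the 20-minute release, which would confirm an active morpholino.

I'll fix embryos for *tbr* in situs too. With that release, I expect fewer, patchy positive cells stuck in the epithelium, since normal patterning and ingression take longer production, with four hours being enough.

Any gene lost solely with the earliest block goes down as dependent. The first release that leaves its expression normal gives me a ceiling on the synthesis time required.

The expected timings have little replication behind them, and a twofold cutoff can miss modest losses, so I'll repeat with other females at a fixed temperature. I'll describe my windows as production times, because the protein may keep acting afterward.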